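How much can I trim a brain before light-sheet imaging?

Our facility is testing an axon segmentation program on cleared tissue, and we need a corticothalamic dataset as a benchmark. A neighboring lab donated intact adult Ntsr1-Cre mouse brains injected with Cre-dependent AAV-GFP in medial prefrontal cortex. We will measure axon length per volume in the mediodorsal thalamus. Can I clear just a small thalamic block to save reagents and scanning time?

**Best answer:** The natural first move is to cut out the thalamus and discard the rest, but you might throw away your best-labeled axons.

Prefrontal results with Ntsr1-Cre differ between labs. GN220 can label relatively few layer 5a neurons, none in layer 6, with dense axons in the nucleus accumbens. A line listed as GN209 gives mainly layer 6 corticothalamic neurons and scattered layer 5 cells. The evidence is thin, and founder line is an untested explanation, so section one brain before trimming the others.

1. Ask the donors exactly which line they keep.
2. Immunostain GFP and count the cortical cell bodies.
3. Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Cells between the calbindin and Ctip2 bands are in 5a.
4. Inspect sections every 300 micrometers, including both accumbens and thalamus.

Keep the injection site and both targets in the cleared samples. With sparse labeling, the thalamus may contain no visible axons, and you could wrongly blame your clearing or your software.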